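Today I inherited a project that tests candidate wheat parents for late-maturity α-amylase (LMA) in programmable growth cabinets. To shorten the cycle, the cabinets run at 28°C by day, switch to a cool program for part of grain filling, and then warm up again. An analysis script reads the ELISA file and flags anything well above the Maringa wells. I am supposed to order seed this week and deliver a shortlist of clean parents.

This program amounts to a summer shock indoors. Steady warmth would suppress LMA in semi-dwarfs, but a cold spell after warmth can intensify it. Even Maringa, a tall wheat relying on 7B (LMA-1) resistance, may respond, and the script would then approve susceptible parents.

So my order must include Hartog and Janz, which ordinarily remain low after cooling, plus tall and short susceptible checks. Each control needs replicates in the switching cabinet and in one that stays warm. I will accept a run only if the two negatives barely move and the shocked susceptibles stand clearly above them.

I will rewrite the script to use shocked Hartog and Janz from that run, taking mean log optical density plus three standard deviations as a rule still to be validated. Maringa stays only as an indicator. Findings differ among labs, and its readings in the two cabinets will show what happens in ours.

Borderline tall parents deserve retesting. Because rankings can shift, parents failing only this program get an unshocked trial with 22–23°C days and 15°C nights.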